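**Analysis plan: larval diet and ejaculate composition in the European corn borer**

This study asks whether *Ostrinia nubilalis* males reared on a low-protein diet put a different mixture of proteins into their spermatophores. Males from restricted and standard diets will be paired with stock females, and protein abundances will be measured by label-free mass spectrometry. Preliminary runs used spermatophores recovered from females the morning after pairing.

**Rationale.** Overnight specimens reflect male allocation, female secretions and hours of breakdown. If females respond differently to poorly fed males, their response could be misread as his allocation. Filtering out proteins present in virgin females would also remove shared ones. We will therefore seek spermatophores formed outside the female, as *Spodoptera exigua* males complete theirs when separated five minutes after coupling.

**Feasibility.** We cannot assume that corn borers behave likewise. A few virgin pairs per diet will be observed during the dark phase and eased apart at five minutes. Each male will be held alive in a clean vial. We will record when growth ceases and judge the bulb, neck and filling against specimens dissected directly after uninterrupted matings.

**Decision.** If males on both diets finish, all primary samples will be obtained this way. Otherwise, both groups will be sampled by immediate dissection, and differences will not be attributed solely to males. Collection routes will never differ between diets.

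**Handling.** Finished spermatophores will be taken with clean forceps, snap-frozen after the same brief interval and extracted with protease inhibitors. Broken or unfinished specimens will be excluded and tallied by diet. Removing the female does not prevent cleavage in *S. exigua*, which suggests that males bring proteases of their own.

**Quantification.** Searches will admit semi-tryptic peptides. We will compare normalized log abundances between diets, with the male as the replicate and collection night as a block, controlling the false discovery rate. Changes confined to part of a protein will be examined as possible cleavage.

**Checks and limits.** Molecular support for this collection route extends to a single protein in another species. We will therefore also profile natural spermatophores and virgin reproductive tracts of both sexes, using accessory glands from each diet as the reference before transfer. Candidates lacking support from male tissue will be flagged as possible female carryover.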